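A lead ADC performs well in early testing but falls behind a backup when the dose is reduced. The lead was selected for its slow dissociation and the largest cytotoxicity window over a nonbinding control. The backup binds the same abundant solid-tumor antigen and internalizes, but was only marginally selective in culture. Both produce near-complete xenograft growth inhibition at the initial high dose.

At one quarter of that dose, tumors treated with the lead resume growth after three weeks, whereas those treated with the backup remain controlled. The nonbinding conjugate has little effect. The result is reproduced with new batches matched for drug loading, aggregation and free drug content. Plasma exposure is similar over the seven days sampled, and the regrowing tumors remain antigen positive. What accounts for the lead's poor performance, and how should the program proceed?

The likeliest explanation is a binding-site barrier. The slowly dissociating lead is captured and internalized by the first cells outside each vessel, leaving distant, antigen-positive cells untreated. High doses overcome this, while the backup probably spreads farther even at low doses. Culture assays reward tight binding without testing penetration, and a weaker binder can look unselective because nonspecific killing begins before it occupies much antigen.

The lead may also clear faster through its target, which seven days of sampling can miss. Less likely, it delivers payload to lysosomes inefficiently in vivo.

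I would advance the backup and test the explanation in parallel:

1. Give each ADC at the low dose and collect tumors at 24 and 72 hours. Stain for human IgG, CD31, antigen and a payload response marker. Tight perivascular cuffs with only the lead would support the barrier.
2. Repeat low-dose efficacy, adding unconjugated lead antibody at roughly 1:1, 3:1 and 8:1, with an antibody-only control. Improved control would support the mechanism and offer a rescue, although carrier can reduce efficacy in low-antigen tumors.
3. Measure total and conjugated antibody in plasma through at least day 21. If distribution and exposure are similar, measure released tumor payload. Poor delivery favors changing epitope or linker.

Before nomination, compare tolerability and efficacy in a model with lower, patient-relevant expression, where the lead could still win. Advance future candidates across a range of affinities on specific binding and internalization, since even a lenient cytotoxicity cutoff can discard the best one. Then select using tumor distribution and low-dose efficacy, following regrowth for six to seven weeks.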